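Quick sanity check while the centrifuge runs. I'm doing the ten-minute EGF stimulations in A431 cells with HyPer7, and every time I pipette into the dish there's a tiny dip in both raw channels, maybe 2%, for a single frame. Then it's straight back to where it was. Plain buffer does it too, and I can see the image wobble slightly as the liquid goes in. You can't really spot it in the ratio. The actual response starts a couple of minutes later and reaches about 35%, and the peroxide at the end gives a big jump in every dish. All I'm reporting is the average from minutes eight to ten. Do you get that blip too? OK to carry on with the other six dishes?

Yes, carry on with the other six. That blip is a common pipetting artefact, as the liquid briefly disturbs the focus. It happens with buffer, cancels in the ratio and is gone long before your eight-to-ten-minute window. Keep adding the EGF the same way, and just leave that frame out of your baseline.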